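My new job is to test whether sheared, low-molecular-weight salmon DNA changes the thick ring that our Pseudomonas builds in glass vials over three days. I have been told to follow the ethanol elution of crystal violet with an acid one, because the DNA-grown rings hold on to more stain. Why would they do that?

The cause is unsettled. A denser ring of cells might take up more dye and release it slowly, or the DNA might lodge in the ring and bind dye itself. Either way, these rings retain extra stain while their ethanol readings stay close to controls, so ethanol alone would mislead me. Calling the excess "more cells" would take an independent count.

I will drain all treated and control vials after ethanol, add 5 mL of 10% v/v acetic acid for 1 hour, read at 570 nm, and compare the groups separately in each solvent.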